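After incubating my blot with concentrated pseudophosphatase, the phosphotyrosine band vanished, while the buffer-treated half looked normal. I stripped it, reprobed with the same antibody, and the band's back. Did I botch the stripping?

Your stripping probably worked fine. The likeliest explanation is that the pseudophosphatase bound the phosphotyrosine and hid it from the antibody. Stripping removed the bound protein and exposed the site again. Real dephosphorylation would have been permanent, and leftover antibody wouldn't explain a band appearing where there had been none.

To confirm this, run replicate lanes and treat strips with buffer, pseudophosphatase, or an active enzyme such as lambda phosphatase. Probe one set directly, and strip the other before it sees any antibody. A masked band will return, whereas a dephosphorylated one won't. For stripping, use 2% SDS, 100 mM mercaptoethanol and 62.5 mM Tris, pH 6.8, for 30 minutes at 50 °C, then wash thoroughly and reblock in BSA.

If your protein is tagged, probe another treated strip for the tag. Signal at the band's position that disappears with phosphatase pretreatment is good evidence of phosphorylation-dependent binding. Include a dilution series and an unrelated protein with the same tag, since concentrated protein can stick nonspecifically. If that holds up, try a pull-down to see whether it also binds the folded target.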